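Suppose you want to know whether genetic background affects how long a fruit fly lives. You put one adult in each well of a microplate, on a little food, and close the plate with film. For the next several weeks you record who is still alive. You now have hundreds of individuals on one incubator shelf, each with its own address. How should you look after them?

Give every strain a fresh 96-well plate every two or three days. A week sounds reasonable for such a small appetite, but water condenses inside these chambers, and the growing drops seem to cause fatal accidents. One strain copes, another does not, and you wrongly conclude that the second ages faster. Nor will larger wells save you, as elderly flies may fare worse in them. The evidence covers few strains, so test your own: before relaxing the schedule, compare weekly with frequent replacement for the entire assay, and let your most vulnerable strain decide.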